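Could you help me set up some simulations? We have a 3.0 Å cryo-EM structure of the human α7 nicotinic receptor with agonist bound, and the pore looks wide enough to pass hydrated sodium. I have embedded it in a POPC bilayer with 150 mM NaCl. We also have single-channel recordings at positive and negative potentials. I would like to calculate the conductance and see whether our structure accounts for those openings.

Let the protein relax before you restrain it for voltage runs. Ions may enter mainly between the extracellular subunits, and those fenestrations can be constricted even when the pore is open. Holding the cryo-EM coordinates can then make inward current severalfold too small.

Restrain the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate for 25 ns. Then comes the essential part: run four 1 µs replicates without voltage or backbone restraints, retaining the agonist with 0.25 kcal/mol/Å² distance restraints.

Once domain RMSDs, hydration, and pore and entrance radii plateau, choose at least two snapshots with wet pores and typical fenestrations, before seeing any currents. Reject collapsed pores. Restrain each backbone to its own snapshot at 5 kcal/mol/Å², keeping the cryo-EM model as a control.

Run three 150 ns replicates each at 0, ±100 and ±250 mV, with the field equal to voltage divided by box height. Divide net transferred charge by time, then compare inward and outward slopes separately with your recordings. The evidence for this remedy is narrow, and outward conductance may overshoot.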